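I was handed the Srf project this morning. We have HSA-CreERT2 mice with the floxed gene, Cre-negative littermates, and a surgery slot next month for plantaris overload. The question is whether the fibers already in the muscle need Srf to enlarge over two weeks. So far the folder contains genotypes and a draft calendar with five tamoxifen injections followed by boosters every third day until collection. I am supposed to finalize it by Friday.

I can see why the boosters are there: every cell that fuses brings in working Srf. But what else would they hit? Activated satellite cells start expressing skeletal actin as they differentiate, so they should make CreERT2 too, probably while still unfused. If losing Srf stops them fusing, I could lose over half the growth, see more fibrosis and less Akt signaling, and pin it all on the old fibers. I can only call this driver fiber-specific if I induce it while satellite cells are dormant.

So the boosters go. With surgery as day 0, I will inject on the five days from −18 through −14 and never again. Two weeks of clearance is a cautious guess, and I will wait longer if the protein lingers.

My proof of deletion must come from unoperated muscle. An overloaded homogenate contains progenitors, fresh myonuclei and infiltrating cells, so Srf there would not mean Cre had failed.

Some expression will return inside fibers, and I will measure it by in situ hybridization. Single-section BrdU would miss many of the fibers that gained a nucleus. I will also calculate the intact fraction, 1 − e × N0/N1, from starting efficiency e and nuclei per fiber in sham (N0) and overloaded (N1) muscle. If e were 0.9 and nuclei rose by half, 40% would be intact. With substantial re-expression, I could not call Srf dispensable just because growth looked normal.

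The evidence behind my worry is indirect, and not every lab sees the same thing. I will check by sorting myogenic cells on day 5, keeping the differentiating ones. Tamoxifen-dependent recombination there means a longer washout.

Fiber cross-sectional area is my endpoint, since weight can climb without hypertrophy. I also need day 7 tissue to catch embryonic myosin in new fibers before it fades.

If masking looks likely, boosters get their own arm, labeled as deletion in fibers plus differentiating progenitors, ideally alongside Pax7-CreERT2 mice.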